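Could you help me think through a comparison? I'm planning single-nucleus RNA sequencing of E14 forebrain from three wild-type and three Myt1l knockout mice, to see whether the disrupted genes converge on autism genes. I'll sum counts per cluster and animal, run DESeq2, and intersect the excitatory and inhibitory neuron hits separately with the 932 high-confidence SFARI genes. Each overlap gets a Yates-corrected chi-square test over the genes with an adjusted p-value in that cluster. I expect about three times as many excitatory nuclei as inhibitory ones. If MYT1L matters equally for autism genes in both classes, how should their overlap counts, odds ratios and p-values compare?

Expect a larger overlap count and a smaller p-value in excitatory neurons, with broadly similar odds ratios in the two classes, assuming autism genes really are enriched among the affected genes. The inhibitory odds ratio will have a wider confidence interval and could miss significance despite the same underlying effect.

Three times as many nuclei gives roughly three times the counts in each animal's summed profile. You still have three mice per genotype, but counting noise is lower, so DESeq2 will call more excitatory hits, including more SFARI genes. The gain need not be threefold, because variation between animals limits it.

The odds ratio asks how strongly the hits favour SFARI genes, so it depends much less on list length. The chi-square p-value depends on both enrichment and numbers. As a rough illustration, if SFARI genes are 7% of those tested, overlaps of 78 among 600 hits and 26 among 200 both give odds ratios near two, but the first has a far smaller p-value. The Yates correction also penalises the smaller overlap slightly more.

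Autism genes tend to be well expressed in neurons, which could make almost any neuronal list look enriched against the whole genome. Your background already addresses much of that, because genes with an adjusted p-value have passed DESeq2's expression filtering in that cluster. Some preference for highly expressed genes remains and can lift the absolute odds ratios, but it pushes the same way in both classes and is unlikely to overturn this comparison. Just count only the SFARI genes within each background, rather than all 932.

Compare the classes by their odds ratios and confidence intervals. More overlapping genes and a smaller excitatory p-value are what equal importance would produce with your sampling.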